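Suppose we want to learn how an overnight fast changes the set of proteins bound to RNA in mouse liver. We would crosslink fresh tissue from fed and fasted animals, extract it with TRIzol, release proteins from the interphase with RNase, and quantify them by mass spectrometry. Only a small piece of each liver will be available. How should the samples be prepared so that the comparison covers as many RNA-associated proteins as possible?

The usual approach is to irradiate at 254 nm because UV is assumed to give the cleanest capture, but that choice ignores how much protein is lost. In cultured HEK293T cells, mild formaldehyde gives much stronger recovery on blots than UV at 400 mJ/cm², without enriching histone H3 or actin.

Consider how the signal arises. Crosslinked protein accompanies RNA to the interphase. Digesting the RNA releases that protein into the organic phase of the next separation. Approximately, then:

signal = RNA-associated amount × fraction recovered + background.

A fasting effect is measurable only when the first term rises clearly above the second. We therefore want high recovery, provided that it depends on RNA and leaves non-binders behind. Formaldehyde meets those conditions in HEK293T samples of about 50 million cells. Whether it wins in small liver pieces, or across a whole proteome, remains open, so each condition becomes part of a pilot.

1. Divide one liver sample into three portions, each the size intended for the study.
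2. Treat one with 0.1% formaldehyde for 10 minutes at room temperature, followed by 125 mM glycine for 5 minutes. Give another 400 mJ/cm² of UV, and leave the third uncrosslinked.
3. Take each through phase separation, with and without RNase release.
4. Blot equal shares of the final organic phases next to starting lysate.
5. Probe for histone H3, actin and a known binder with no RNA recognition motif, since proteins with that motif can come through uncrosslinked.

The equation says nothing about whether association is direct. Key formaldehyde hits will need their own UV capture and uncrosslinked control, where a missing signal leaves binding possible.

If formaldehyde gives the strongest binder band, that band requires RNase and the non-binders stay out, use it for both diet groups. Otherwise, choose UV if it is clean and sufficient, or rework crosslinking and extraction before committing the cohort.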